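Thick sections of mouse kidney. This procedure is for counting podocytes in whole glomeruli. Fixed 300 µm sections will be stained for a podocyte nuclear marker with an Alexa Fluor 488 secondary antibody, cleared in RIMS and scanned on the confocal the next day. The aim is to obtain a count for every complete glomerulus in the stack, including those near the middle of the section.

Iohexol (Histodenz), the main solute in RIMS, dims Alexa Fluor 488 and other xanthene dyes. A transparent section can therefore still give faint nuclei. Lower concentrations preserve more fluorescence.

1. Prepare OPTIClear: 32% iohexol, 25% 2,2′-thiodiethanol and 20% N-methylglucamine, all w/v in water, adjusted to pH 7–8 with HCl. The added solutes make up the refractive index, so less iohexol is needed.
2. Image spare stained sections in buffer. This gives each a baseline.
3. Equilibrate half in RIMS. Incubate the rest in OPTIClear for at least six hours at 37 °C, so that it penetrates.
4. Image each in its own medium with the baseline settings, then again the next day. Some dimming remains even in OPTIClear, and adjusting the laser would hide it.
5. Compare nuclear signal over background at the surface and in the middle. The brightest medium for kidney isn't established, so this measurement decides.
6. Adopt OPTIClear if nuclei stand out better at your working depth and delay. Keep RIMS if it does equally well.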